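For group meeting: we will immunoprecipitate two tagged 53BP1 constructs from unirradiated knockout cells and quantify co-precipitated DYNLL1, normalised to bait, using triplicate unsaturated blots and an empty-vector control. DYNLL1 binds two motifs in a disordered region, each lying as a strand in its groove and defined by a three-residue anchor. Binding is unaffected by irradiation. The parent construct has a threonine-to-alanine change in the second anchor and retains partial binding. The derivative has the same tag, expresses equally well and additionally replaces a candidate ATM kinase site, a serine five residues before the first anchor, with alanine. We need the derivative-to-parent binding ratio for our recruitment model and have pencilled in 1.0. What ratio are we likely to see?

A ratio of 1.0 requires the serine-to-alanine change to be neutral for binding. Alanine substitution works as a clean test of phosphorylation when the serine matters only as a phosphate acceptor, so that condition needs examining here.

Matching tags, equal expression, bait normalisation and unsaturated blots remove the main technical sources of a difference. The knockout background excludes endogenous 53BP1 as a bridge. Unirradiated cells and irradiation-insensitive binding also make loss of damage-induced phosphorylation an unlikely influence. None of this establishes that the unmodified serine is dispensable.

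The three-residue anchor identifies a DYNLL1 motif, but the bound strand is longer, at roughly eight to ten residues, with most of the extra length on the amino-terminal side. A serine five residues before the anchor therefore lies at or within the end of the contact region. Although disordered when free, this segment becomes ordered on binding. Alanine would preserve backbone hydrogen bonds but remove any made by the serine hydroxyl. Losing just 0.5 to 1 kcal/mol would weaken affinity about two- to fivefold.

With two intact motifs, avidity might conceal such a loss. The parent, however, already has a damaged second anchor and binds only partially, so its remaining binding should depend heavily on the first motif, which is the one now altered. Washing during immunoprecipitation would tend to magnify any faster dissociation.

An edge position can tolerate substitution, so neutrality remains possible, and the stated facts cannot fix a number. The better expectation is nevertheless a ratio below 1.0, possibly well below, through direct weakening of the first motif. Replace the pencilled value with the ratio measured in the planned experiment, and do not read a decrease as evidence of ATM regulation.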